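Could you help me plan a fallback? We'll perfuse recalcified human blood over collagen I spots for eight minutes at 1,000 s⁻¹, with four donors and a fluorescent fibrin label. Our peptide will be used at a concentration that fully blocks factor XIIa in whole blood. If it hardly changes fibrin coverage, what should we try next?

Most people would suspect underdosing, but your concentration already gives a full block in blood. I'd look at how little your test demands of its target. A step that limits output at full stretch may make no visible difference when output is low. Fungal strains engineered for better enzyme secretion can look just like their parent as young germlings, and stand out after days of induction, probably because the altered machinery only becomes limiting when secretion is heavy.

Your collagen spots resemble those germlings. They produce so little fibrin in eight minutes that you could write off a useful peptide.

Waiting is the fungal remedy, but here I'd add a trigger. Immobilised tissue factor needn't mask factor XIIa inhibition, and the absolute loss of fibrin can be larger with it than without. Nobody has established why, and not every lab sees it, so test it in your chamber.

Overlay a downstream collagen spot with roughly 500 pM tissue factor and use it as your main surface. Titrate until untreated blood lays down most of its fibrin in the last four minutes. Run vehicle, peptide and 40 µg/mL corn trypsin inhibitor for every donor, adding that reference blocker at collection, and compare absolute drops in coverage. If the reference does nothing, adjust the tissue factor before judging your peptide.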